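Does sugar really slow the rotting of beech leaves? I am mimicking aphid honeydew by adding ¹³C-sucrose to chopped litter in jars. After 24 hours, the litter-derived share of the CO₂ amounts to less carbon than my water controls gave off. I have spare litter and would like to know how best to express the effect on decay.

So far you can only call it lower litter respiration. Decomposers may live on sucrose while digesting leaves for nitrogen, so breakdown could even have accelerated.

Rerun the gas jars with parallel ¹⁵N pool dilution. Give matching sucrose and water jars a small, well-mixed dose of 99 atom% ¹⁵NH₄Cl, about 3 mg N per kg, at equal moisture. Extract separate jars with 1 M KCl at 0, 4 and 24 hours, and diffuse the ammonium onto acid traps using MgO. Measure ammonium-N per mass (M) and ¹⁵N atom% excess (E). Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Use (M/t) × ln(E₀/Eₜ) when M doesn't change. Production can multiply without ammonium accumulating, because microbes take it up.

Present both fluxes as differences from controls. Two decreases support slower decay. Lower respiration with higher mineralisation means decoupling, which hints at faster decay without proving it.

This rests on limited soil evidence, so pilot it in your litter, checking that ammonium stays measurable and rates are similar between intervals.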